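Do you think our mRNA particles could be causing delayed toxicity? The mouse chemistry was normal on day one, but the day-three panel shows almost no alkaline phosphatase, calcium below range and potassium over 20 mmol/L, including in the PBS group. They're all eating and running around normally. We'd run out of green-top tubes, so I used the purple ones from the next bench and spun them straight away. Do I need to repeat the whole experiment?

This is almost certainly the purple tubes, and you shouldn't need to repeat the whole experiment. They contain potassium EDTA, which adds potassium, binds calcium, and strips out the zinc and magnesium that alkaline phosphatase needs. That explains all three results and why the PBS group has them too. A mouse with a true potassium above 20 mmol/L would be dead. Spinning promptly doesn't help, because EDTA dissolves into the plasma on contact.

Check the tube label and tell the lab what happened. Mark potassium, calcium and alkaline phosphatase invalid, along with magnesium and iron if measured. Rerunning that plasma or adding calcium back won't rescue them. ALT, AST, urea, creatinine and albumin are often usable, depending on the method, so ask which are validated for EDTA on their analyzer. If those are valid and match the PBS group, you have reasonable evidence against substantial liver or kidney injury at day three. Keep the leftover plasma frozen, since it suits many cytokine assays.

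If the mice are still on study, take a fresh sample from every group into lithium heparin, provided your protocol and blood volume limits allow it after two bleeds. Fill to the mark, invert gently, and spin at about 2,000 g for 10 minutes. If green tops are still unavailable, use a plain or serum separator tube and let it clot for 30 minutes first. Serum potassium runs a little higher, so use one tube type across groups. If another bleed isn't possible, collect at the scheduled endpoint and add liver, kidney and spleen histology.

A later sample could miss a transient change, so if day-three electrolytes or alkaline phosphatase are essential endpoints, repeat just that time point with PBS and your top dose.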